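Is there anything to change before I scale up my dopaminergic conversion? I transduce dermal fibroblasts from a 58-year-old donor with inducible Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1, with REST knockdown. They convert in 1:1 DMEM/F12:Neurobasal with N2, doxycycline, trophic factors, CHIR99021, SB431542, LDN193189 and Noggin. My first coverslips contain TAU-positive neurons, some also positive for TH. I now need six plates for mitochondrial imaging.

Go ahead with the medium you have. The deciding detail is that you start from adult fibroblasts.

Those small molecules and Noggin become a concern when the starting cells are human glial progenitors. There, CHIR99021 in particular lowers TH output, and the better choice is B27/Neurobasal with just doxycycline and trophic support. Adult fibroblasts respond the other way. Taking away the cocktail sharply cuts their neuronal yield, and taking away CHIR99021 alone reduces TH efficiency. Your N2 base and valproate-free cocktail already suit them, as does your set of six factors.

Keep the seeding density per unit area, the vector dose per cell and the feeding schedule the same as you expand. Reserve a few wells from each batch to count TH-positive cells, both per well and relative to TAU-positive neurons, and add a second marker such as DDC. Then image mitochondria in the cells you have identified. When writing up, avoid claiming dopamine release from staining alone, because converted fibroblasts can express TH without releasing detectable amounts.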